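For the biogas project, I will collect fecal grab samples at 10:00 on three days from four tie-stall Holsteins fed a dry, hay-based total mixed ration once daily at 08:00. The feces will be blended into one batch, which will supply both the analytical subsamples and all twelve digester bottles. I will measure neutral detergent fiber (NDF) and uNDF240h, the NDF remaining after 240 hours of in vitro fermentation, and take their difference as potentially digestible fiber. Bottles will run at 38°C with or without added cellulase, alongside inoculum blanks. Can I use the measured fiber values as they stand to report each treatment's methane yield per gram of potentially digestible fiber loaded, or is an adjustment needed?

The most open target for criticism is the sampling schedule. Cows fed once daily can excrete feces whose fiber composition varies through the day, and three collections at 10:00 repeat the same point in that cycle. That would matter for estimating daily fiber output or whole-tract digestibility. Here, however, the analyzed material and the loaded material come from one blend. Any departure from the daily average is present in both, so the denominator still describes what entered the bottles.

The deeper assumption is that uNDF240h means something in material that has already passed through a cow. One could argue that digestion has left nothing for the assay to distinguish, or that cellulase will release fiber it calls indigestible. The first objection fails because fiber stays in the animal for far less than 240 hours, and a substantial digestible fraction normally escapes, particularly on hay. The second is physically possible, but the denominator is an operational description of the starting substrate. Additional degradation properly appears as additional methane against that common baseline.

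Mineral contamination does not justify a correction either, since ash that persists in both residues largely cancels on subtraction. Inoculum fiber is not part of the fecal load, and its methane is handled by the blanks. Some methane will come from fecal protein, fat and microbial matter, but a yield per gram loaded does not claim that fiber supplied all of it. The enzyme preparation is a separate matter, because its protein and stabilizers can ferment and would do so in only one treatment. That affects the numerator alone.

Use the measured fiber values as they stand; I am confident that no adjustment is needed. Divide each treatment's blank-corrected methane by the grams of NDF minus uNDF240h loaded from this batch. For the cellulase treatment, use inoculum blanks containing the same enzyme dose, since methane from the preparation itself could otherwise inflate the benefit.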